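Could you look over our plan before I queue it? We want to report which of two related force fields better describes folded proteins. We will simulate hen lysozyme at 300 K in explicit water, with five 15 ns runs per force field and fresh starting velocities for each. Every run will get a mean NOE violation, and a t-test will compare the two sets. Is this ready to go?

Your claim covers folded proteins, but your repeats all come from one. Whatever repeats have in common is missing from their scatter, so a verdict can look firm and still change with that shared choice. In evolutionary genetics, decisive support for weak gene flow between two species can vanish when more species join the analysis.

Your shared choice is lysozyme. Variation between proteins can exceed the force-field effect, so the t-test could announce a winner that loses on the next fold. A gain on NOEs may also come with a loss on another metric.

I would redesign it around dozens of diverse, ligand-free monomers, each in triplicate. NOEs are ensemble averages, and separate scoring overstates violations when runs visit different conformations, so pool each protein's runs before comparing distances with bounds. Inspect the largest violations, since one misassigned residue can tilt the result, and apply justified corrections to both force fields. Add J-couplings, hydrogen bonds and radius of gyration. Then fit a mixed-effects model for each metric, with force field fixed and protein random, and report any conflicts.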